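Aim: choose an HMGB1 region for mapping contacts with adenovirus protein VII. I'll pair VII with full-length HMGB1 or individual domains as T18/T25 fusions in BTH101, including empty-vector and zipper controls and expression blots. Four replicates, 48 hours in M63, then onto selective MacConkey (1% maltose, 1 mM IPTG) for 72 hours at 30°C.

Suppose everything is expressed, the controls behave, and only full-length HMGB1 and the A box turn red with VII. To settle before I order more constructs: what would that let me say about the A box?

The obvious reading is that the A box is sufficient to associate with VII. Both proteins bind DNA, so could the bacterial chromosome be bringing T18 and T25 together? If sharing DNA were enough, the B box, which has a similar DNA-binding fold and is expressed, should also turn red. It does not, which makes general DNA bridging an unlikely explanation.

The reading holds. The A box is sufficient for the interaction in this assay and is the only tested domain that scores, so it is the region to map. I'll order A-box truncations and surface substitutions, plus HMGB1 lacking the A box to see whether it is also necessary.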